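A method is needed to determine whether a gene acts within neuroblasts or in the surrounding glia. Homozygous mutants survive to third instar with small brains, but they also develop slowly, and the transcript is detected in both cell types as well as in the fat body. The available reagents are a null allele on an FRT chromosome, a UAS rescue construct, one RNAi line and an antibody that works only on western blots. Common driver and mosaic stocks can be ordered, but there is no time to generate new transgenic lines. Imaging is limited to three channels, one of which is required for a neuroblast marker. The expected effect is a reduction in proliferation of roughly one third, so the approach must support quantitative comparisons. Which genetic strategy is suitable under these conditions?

Use MARCM with the null allele, since sparse clones in heterozygous animals avoid the developmental delay. Induce shortly after hatching and compare control, mutant and UAS-rescued clones 72 hours later, using a neuroblast lineage driver. Image GFP, Deadpan and EdU, counting cells in about 30 comparable clones from at least ten brains per genotype, with brains as replicates.

Central brain neuroblasts can silence GAL80, giving green but heterozygous lineages that dilute a modest effect. You cannot stain for genotype, so estimate their share by dividing neuroblast clones per lobe in unshocked siblings by those in induced larvae, and report it beside the result.

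Smaller, rescuable clones establish a requirement within the lineage. Normal clones suggest an external source, protein perdurance or many false clones.

If clones are normal or background is substantial, rescue homozygotes with worniu-GAL4 (neuroblasts), repo-GAL4 (glia) or Lpp-GAL4 (fat body), comparing EdU incorporation in stage-matched larvae and including a driverless control for leaky rescue. Start building these stocks now. RNAi with the same drivers provides quick supporting evidence, although a negative result is inconclusive.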